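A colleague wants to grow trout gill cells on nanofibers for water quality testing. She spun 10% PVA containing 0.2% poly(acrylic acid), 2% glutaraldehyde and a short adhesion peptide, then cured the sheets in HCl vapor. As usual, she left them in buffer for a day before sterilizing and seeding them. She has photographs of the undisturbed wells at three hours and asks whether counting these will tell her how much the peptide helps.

The counts will not answer her question, chiefly because the buffer soak will have removed most of the peptide. Acid vapor stabilizes the fibers but leaves their peptide free to escape. Such sheets look sound and perform like plain PVA, even with a higher starting load.

She should make new sheets, cure them promptly, and keep them dry under vacuum. Their very first bath must be 1 M NaOH, handled as a corrosive, for 12 hours at room temperature. No additional coupling is needed. Next come medium washes until the pH holds at the fresh value, 12 hours under ultraviolet light, and 6 hours in medium at 37 °C. She should cool the sheets to her fish cells' culture temperature before seeding.

Undisturbed wells also conceal weak adhesion. A few hours after seeding, she should shake them at 50 rpm for 10 minutes and count attached and floating cells, alongside NaOH-treated sheets lacking peptide. The benefit cannot be assumed for gill cells, so she should also check for layers rather than clumps over two days.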